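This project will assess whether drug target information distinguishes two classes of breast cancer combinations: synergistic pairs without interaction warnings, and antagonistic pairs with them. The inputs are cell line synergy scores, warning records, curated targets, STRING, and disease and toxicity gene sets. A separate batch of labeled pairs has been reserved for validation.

Shortest-path separation will be descriptive only. It tends to place the synergistic class closer to both disease and toxicity genes, making it unsuitable as a risk measure.

The primary analysis will use propagation followed by enrichment. Pooled targets will uniformly seed a random walk with restart probability 0.5 on edges scoring above 400. Non-seed genes above the elbow of the converged, sorted probabilities will enter positive-tailed, preranked enrichment against sets of 5–500 genes.

Normalized scores will be compared by rank-sum tests in each direction. We anticipate greater disease enrichment in the synergistic class and greater general and hepatic toxicity enrichment in the adverse class. Because cardiotoxicity and neurotoxicity can remain reversed, we will report them separately, with their disease gene overlap.

For classification, set selection and cutoffs maximizing balanced accuracy will be confined to training folds. Specificity will be reported on the reserved batch, since acceptable overall accuracy can conceal many missed adverse pairs. Our classes confound synergy with safety, so we will also compare pairs by warning status alone.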